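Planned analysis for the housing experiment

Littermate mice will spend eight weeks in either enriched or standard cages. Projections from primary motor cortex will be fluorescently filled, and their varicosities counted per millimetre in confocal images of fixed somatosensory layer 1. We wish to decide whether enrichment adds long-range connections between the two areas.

Extra varicosities need not mean extra connections. Provisionally, just under two-thirds should be synaptic on these axons, size cannot settle which, and shaft synapses escape counting. Since laboratories obtain different results, we will test our conclusion's dependence on both errors.

Each group's density will be multiplied by p/s, the synaptic fraction of varicosities over the detected fraction of presynaptic sites, with both varied broadly and separately by housing condition. If the effect can disappear, we will measure both in each group by matched volume electron microscopy. If it persists, or that is unavailable, we will report raw densities with the resulting range.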